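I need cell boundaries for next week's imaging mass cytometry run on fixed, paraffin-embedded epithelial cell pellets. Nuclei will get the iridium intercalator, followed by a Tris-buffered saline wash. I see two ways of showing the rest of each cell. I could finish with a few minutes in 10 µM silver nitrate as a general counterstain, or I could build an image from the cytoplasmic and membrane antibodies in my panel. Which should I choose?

Silver is tempting because its masses are far from iridium's, so the channels ought to be independent. But separate signals don't guarantee separate stains. This sequence gives flakes containing both metals, probably because silver and the intercalator precipitate together. I would still see silver throughout the cells, so the outline could look convincing while I mistook deposits for sample. The flakes would also appear in my nuclear channel.

The antibody route lets me leave silver out, and without it those mixed flakes cannot form. I'll pick the cytoplasmic and membrane channels that stain well and find the 0.5th and 99.5th percentiles of each. Then I'll calculate (intensity − lower percentile) / (upper percentile − lower percentile), clip to 0–1, and average the scaled channels. That composite goes into segmentation alongside iridium. Before using it to outline a whole pellet, I'll check that it covers all the material.

Nothing in this job requires silver, so I'm taking the antibody composite and keeping the iridium stain as it is.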